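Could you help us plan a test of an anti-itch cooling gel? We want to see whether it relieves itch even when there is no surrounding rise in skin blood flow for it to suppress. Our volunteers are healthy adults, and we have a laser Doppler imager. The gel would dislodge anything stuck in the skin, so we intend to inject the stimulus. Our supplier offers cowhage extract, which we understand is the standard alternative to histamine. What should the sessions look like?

A widespread rise in perfusion around an itchy site reflects activity in mechano-insensitive C-fibres, and whether they fire depends on the delivery route as well as the agent. Cowhage spicules largely miss them. Injected extract apparently reaches their deeper endings, so expect a flare on the order of ten square centimetres instead of about one. That would give you exactly the response you need to exclude.

Order β-alanine and BAM8-22 instead. When injected, these excite mainly mechanosensitive fibres and produce itch with little spread. Do not dismiss BAM8-22 because it can release histamine from mast cells, since at a low dose any redness generally stays local. Chloroquine is a poor substitute, giving pain and flare with little itch.

Dissolve β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM) in synthetic interstitial fluid, pH 7.4. Check where any borrowed recipe came from, because spicule-loading solutions are 10 and 100 times stronger, respectively.

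Begin with a pilot on untreated skin. Give 50 µL intracutaneously at separate volar forearm sites, leaving at least 10 minutes between injections, and add vehicle and histamine sites. Scan about 4.5 × 4.8 cm from 30 cm away, beforehand and at 1.5 and 3.5 minutes. Ask for itch and pain separately, from 0 to 10, every 10 seconds for 6 minutes.

For each scan, count the pixels above baseline noise and multiply by the area of one pixel. Take the larger result. Use about 1 cm² as a provisional flare cutoff, adjusting it against your controls because a local response can be slightly bigger. Inspect every trial with spreading flare or peak itch below 1.

These doses rest on limited evidence from healthy skin. Once they work in your hands, repeat the checks with the gel, since cooling itself changes perfusion, and then start the main comparison.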